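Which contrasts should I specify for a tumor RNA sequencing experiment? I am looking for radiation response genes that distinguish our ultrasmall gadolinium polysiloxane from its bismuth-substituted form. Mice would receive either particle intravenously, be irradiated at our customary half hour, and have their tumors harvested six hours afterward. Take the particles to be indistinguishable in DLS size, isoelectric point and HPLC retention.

Your contrasts depend on settling irradiation times first. Despite those matches, bismuth-exchanged polysiloxane can circulate longer and occupy mouse tumors for a day instead of hours, so expression differences could reflect exposure.

Dose both equally and measure blood and tumor metals by ICP-MS at 1, 4 and 24 hours and 7 days, using three mice per particle per time and uninjected controls. Set each interval from its curve, provisionally 30 minutes for the parent and 24 hours for a retained derivative. Then contrast each arm with vehicle-plus-radiation and particle-only controls on its own schedule.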